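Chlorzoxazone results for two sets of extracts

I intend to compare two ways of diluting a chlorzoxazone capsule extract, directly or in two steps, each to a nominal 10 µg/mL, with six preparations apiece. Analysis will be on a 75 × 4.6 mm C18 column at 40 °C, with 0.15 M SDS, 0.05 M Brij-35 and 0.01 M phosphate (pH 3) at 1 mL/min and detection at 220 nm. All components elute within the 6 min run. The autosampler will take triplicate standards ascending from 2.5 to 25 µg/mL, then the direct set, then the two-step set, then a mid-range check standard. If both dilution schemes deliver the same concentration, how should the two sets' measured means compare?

Let's follow the drug from extract to peak. During dilution, it could precipitate or stick to the extra vessel in the two-step route, but we have stipulated equal delivered concentrations, so any difference must arise afterwards.

In the injector or column, some could linger and join the next injection. The first direct sample follows the 25 µg/mL standard, so that set is the more exposed. With a rough carryover of 0.1%, we add 0.025 µg/mL to that sample, which is 0.25% of its value and about 0.04% of the six-sample mean. Later samples all follow equal concentrations. To separate the means by 1%, we would need roughly 4% carryover, which is implausible for a small molecule that elutes within the run in a strongly solubilising micellar phase.

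The two-step set also waits longer, so we should consider degradation or drift. However, six injections take only about 36 minutes, chlorzoxazone should be stable over that time, and the column is isocratic and thermostatted. The closing standard would reveal meaningful response drift.

We should therefore expect the two means to agree within ordinary preparation and injection scatter, both near 10 µg/mL if the extract is at its nominal strength. The sequence is fine as planned.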